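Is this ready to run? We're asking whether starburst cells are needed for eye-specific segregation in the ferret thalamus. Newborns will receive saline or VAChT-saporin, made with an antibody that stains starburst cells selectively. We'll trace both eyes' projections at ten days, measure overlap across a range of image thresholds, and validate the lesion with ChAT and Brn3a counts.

Threshold choice often undermines overlap measurements, but you've handled that by using a range. What remains untested is the step from recognizing one cell type to removing only that type. Living tissue can respond to a targeted toxin in ways that fixed staining never reveals, including in layers outside the validation.

Your two markers leave horizontal cells invisible. For reasons still unknown, this immunotoxin can deplete them in ferret kits as heavily as starburst cells, while leaving most ganglion cells. Abnormal segregation would then appear to demonstrate a starburst requirement that you hadn't isolated.

Make one addition before starting. Keep the eyes when you collect the brains, section them vertically, and include calretinin so you can count horizontal cells too. Survey all layers at matched eccentricity, calculate losses class by class, and back up any horizontal cell deficit with calbindin. A mixed lesion still lets you ask how disrupted retinal circuitry affects the thalamus, but naming starburst cells as responsible would take a separate, more selective manipulation.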